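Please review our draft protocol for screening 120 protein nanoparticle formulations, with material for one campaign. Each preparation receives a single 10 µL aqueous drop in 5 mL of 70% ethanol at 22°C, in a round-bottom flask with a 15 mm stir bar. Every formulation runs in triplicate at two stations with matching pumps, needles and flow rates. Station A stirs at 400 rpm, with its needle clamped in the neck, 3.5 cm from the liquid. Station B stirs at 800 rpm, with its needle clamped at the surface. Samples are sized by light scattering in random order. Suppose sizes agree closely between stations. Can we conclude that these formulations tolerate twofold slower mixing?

We want agreement between stations to mean that mixing changed and the particles did not. Matching pumps, needles and flow rates remove delivery hardware as an explanation, random sizing order handles instrument drift, and triplicates show the scatter. So let's check whether A really mixes more slowly.

A 15 mm bar has a tip speed of about 0.31 m/s at 400 rpm and 0.63 m/s at 800 rpm, with most of the liquid moving more slowly. But at A the drop also falls 3.5 cm. Taking the square root of 2gh, we get an arrival speed of about 0.8 m/s, faster than either bar tip. At B it enters with essentially no fall.

Could that impact be too small or brief to matter? A 10 µL drop is about 2.7 mm across, giving a Weber number around 25 even with water's surface tension. That is enough to deform the drop, crater the surface and drive a vortex into the bath. This unfolds over milliseconds to tens of milliseconds, while one bar revolution at A takes 150 ms. Protein desolvation can begin during that first contact with ethanol, and with only one drop, all our material experiences it.

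Station A therefore combines slower stirring with an extra source of rapid mixing. Its initial mixing could match or exceed B's, so even sensitive formulations might give equal sizes. Replication would simply reproduce that confound.

Before spending the material, we should lower A's needle to match B's surface delivery, setting both against the liquid level while stirring. We should also describe agreement as tolerance of 400 versus 800 rpm in this geometry, since flows driven by the water and ethanol surface tension difference mean that mixing time need not double. As drafted, there is a real risk that drop impact masks sensitivity, and we could not conclude that the formulations tolerate twofold slower mixing.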